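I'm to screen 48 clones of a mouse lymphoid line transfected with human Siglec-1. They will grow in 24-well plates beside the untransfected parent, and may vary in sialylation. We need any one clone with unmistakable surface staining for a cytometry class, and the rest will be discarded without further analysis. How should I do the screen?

An antibody screen would judge differently modified cells through a single site, and wherever that site is screened off, the protein will look scarcer than it is. Some pools of α2δ1 escape one antibody on blots while showing up with another, possibly because of attached sugars.

Siglec-1 has such a problem: sialic acids on the same cell reduce staining even by nanomolar 7-239. That's why neuraminidase boosts its signal without implying extra receptor, and why the steadier 7D2 is better for comparing amounts.

But to hurt me, the error would have to affect a count, a ranking or a negative call that I rely on. I need just one convincing positive. Masking may dim some clones, but it can't make an empty one glow. I'll stain with ordinary titrated 7-239, gate on live single cells, and keep a clone that stands well clear of the parent.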